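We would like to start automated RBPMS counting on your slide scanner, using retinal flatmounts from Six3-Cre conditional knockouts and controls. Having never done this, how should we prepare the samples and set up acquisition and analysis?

Start with a pilot of two control and two mutant retinas, and validate it against manual counts before scanning the cohort. First confirm that the scanner can take fluorescence z-stacks and accept a thick mount, because flatmounts never sit in one focal plane.

Mark dorsal, fix the eyes in 4% PFA for about an hour, and dissect out the retina with four relieving cuts. Remove as much vitreous as possible, since it blocks antibody and adds haze. Block in 5% donkey serum with 0.5% Triton, incubate in anti-RBPMS (start around 1:500) for three days at 4°C, wash well, and apply secondary overnight. Far-red gives low background and avoids GFP or tdTomato reporters. Mount ganglion cell side up in antifade under a #1.5 coverslip with a thin spacer, and let the sealant dry fully before loading.

Scan at 20x, around 0.3 to 0.7 µm per pixel, with 10% tile overlap and focus points on every petal. Begin with a 30 µm stack in 2 to 3 µm steps. Set exposure just short of saturation on the brightest sample and hold it constant. Apply shading correction and an extended focus projection, keeping the raw files. If crowded central cells won't separate, use a confocal with fixed positions at three eccentricities per quadrant.

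For counting, I'd use Cellpose or StarDist through QuPath. RGCode, built for RBPMS flatmounts, is a good alternative if you want less setup. Exclude tears, folds and the nerve head, then compare with blind manual counts in about 20 fields spanning both genotypes and all eccentricities. Aim for agreement within 5 to 10%, without a genotype bias.

Report total cells, retinal area and density by eccentricity, with the mouse as the replicate and around six per group to start. Six3-Cre often spares peripheral retina, so an overall average can dilute a central loss. It can also recombine in the germline, so genotype everyone for the deleted allele.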